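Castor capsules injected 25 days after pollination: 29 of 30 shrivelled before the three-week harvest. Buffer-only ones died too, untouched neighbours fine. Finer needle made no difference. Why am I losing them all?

The seeds are almost certainly too young to survive injection. At 20 to 30 days, nearly all injected castor seeds abort within three weeks, possibly because the endosperm is still dividing. Buffer-only deaths mean you don't need bacteria or a construct to explain it, and healthy neighbours clear the plants.

Inject at about 40 days instead, when seeds are sturdier and oil synthesis is fastest. Older ones survive better but have little synthesis left to influence. Even at 40 days, expect to lose half or more, so inject at least 25 capsules for ten survivors. The best age may shift with cultivar and temperature, so open spares to check for well-defined endosperm that isn't yet drying. If unsure, try 35, 40 and 45 days and follow them for the full three weeks, as early checks understate losses.

If nearly all still die, check three things:

- The liquid may be tearing or flooding the seed. Make a second hole to release pressure, inject slowly and reduce the volume if needed.
- The puncture may be badly placed. Enter from the side, avoiding the central axis and the seed's attachment, with a sleeve on the needle as a depth stop. Wipe the surface with 70% ethanol first and seal it with lanolin afterwards.
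- The buffer may be harmful. This is less likely, but omit any surfactant, keep DMSO at or below 0.1% and try 10 mM MES with 10 mM magnesium chloride at pH 5.6.

To tell them apart, compare untouched capsules, a wall-only prick, a dry seed puncture, a small buffer dose (2 to 5 µL from a Hamilton syringe) and your usual dose. Use at least eight 40-day capsules each, spread across racemes, and follow them to harvest. Deaths from dry puncture implicate the wound, while deaths only at your usual dose implicate volume. If the seeds tolerate puncture but not even the small dose, change the buffer. If a wall prick is enough, move to detached tissue.

Before starting, inject dye into a few spare capsules and cut them open to see where the needle and liquid really go.

I'd also harvest at five to ten days if your readout allows, as transient expression usually peaks within the first week. Should survival stay poor, treat excised endosperm halves and culture them on sucrose medium for a few days. If you need mature oil and too few seeds last, use stably transformed Arabidopsis or camelina.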